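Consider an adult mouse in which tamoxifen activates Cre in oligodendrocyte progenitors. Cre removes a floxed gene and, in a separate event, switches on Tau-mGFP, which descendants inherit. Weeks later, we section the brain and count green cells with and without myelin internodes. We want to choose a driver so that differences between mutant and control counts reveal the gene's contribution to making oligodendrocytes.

Ordinarily one chooses efficient Kang Pdgfrα-CreER, wrongly assuming its Rosa26-YFP specificity transfers. Counting requires resolvable cells, yet with Tau-mGFP it can label tissue diffusely at days 7 and 30, even with single dosing. Hence tracing needs Rivers Pdgfrα-CreERT2, which labels a progenitor subset and its progeny. Evidence being limited, check both days against vehicle and Cre-negative controls.

Next, the population effect scales roughly with the deleted fraction, so Rivers may halve it. Hence confirmation needs Kang without Tau-mGFP. Administer EdU until nearly all progenitors carry it, then compare EdU-positive, CC1-positive cell densities.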